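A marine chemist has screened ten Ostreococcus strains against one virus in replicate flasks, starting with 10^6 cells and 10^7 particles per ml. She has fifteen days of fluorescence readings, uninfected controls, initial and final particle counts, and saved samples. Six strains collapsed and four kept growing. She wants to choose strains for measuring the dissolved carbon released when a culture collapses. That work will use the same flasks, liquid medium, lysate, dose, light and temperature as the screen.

The readings arise from chlorophyll in suspended cells, so each curve follows the balance of growth and loss under the conditions in that flask.

**Question 1. Could the four surviving strains mislead her choice?**

They would be a concern if she wanted to list every strain the virus can lyse. Strains that survive in liquid sometimes clear in soft agarose, and a general host range therefore needs both formats. However, her carbon measurements will use exactly the conditions of the screen. She is carrying no conclusion from one format to another. A strain that cleared only on a plate would still fail to give her a collapsing flask, so the ordinary liquid screen is the right test.

**Question 2. How should she analyse it?**

First, she should check that the controls grew and the replicates agree. Second, she should divide infected by control fluorescence for each strain on each day. Third, she should inspect each whole curve, noting the onset and depth of decline and any regrowth, since a final reading alone can conceal an earlier collapse. Fourth, she should calculate ln(final concentration / initial concentration) from the particle counts for all ten strains. If she wants to claim production of infectious virus, she should confirm increases by titration on the isolation host against a cell-free control. Finally, she should choose among the six strains that collapsed, favouring those with consistent timing, and use their curves to schedule carbon sampling.

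**Question 3. What should her report say?**

It should say that six strains lysed in liquid at the stated dose, light and temperature, and that four showed no detected lysis within fifteen days under those conditions. Virus production belongs in a separate column, because counts can rise without a visible collapse. She can then proceed with the carbon work without pouring agarose lawns of the ten strains.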